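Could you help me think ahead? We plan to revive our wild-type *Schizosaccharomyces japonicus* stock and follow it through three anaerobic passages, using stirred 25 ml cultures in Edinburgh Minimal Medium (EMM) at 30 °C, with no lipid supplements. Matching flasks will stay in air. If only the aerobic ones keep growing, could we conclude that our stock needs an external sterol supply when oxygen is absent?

You would be inferring an organism's limits from one recipe in one laboratory. That is unsafe whenever the recipe gives different results in different hands, because a local failure looks just like a biological inability.

Anaerobic EMM has that mixed record. *S. japonicus* substitutes hopanoids for sterols, and can grow in it at roughly aerobic rates at 37 °C. Failure has also been reported, without supporting data, from a setup usually run at 30 °C. The cause is untested, so I wouldn't assume it's temperature. You might credit your stock with a sterol requirement that it doesn't have.

First try EMM beside yeast extract with supplements (YES), with and without oxygen, at your intended temperature. Measure the chamber flasks after an anaerobic preculture in the same medium. Growth in aerobic EMM and anaerobic YES, but not anaerobic EMM, would point to a medium-specific failure. In that event, ask your sterol question in the tested defined alternative: yeast nitrogen base without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine.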